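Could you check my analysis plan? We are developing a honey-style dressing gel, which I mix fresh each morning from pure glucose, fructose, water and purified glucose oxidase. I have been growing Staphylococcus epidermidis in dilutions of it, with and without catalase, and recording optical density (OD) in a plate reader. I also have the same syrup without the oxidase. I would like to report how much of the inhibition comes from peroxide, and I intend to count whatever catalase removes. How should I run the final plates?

Your subtraction is appropriate. It can mislead when a sample contains substantial methylglyoxal (MGO), as manuka honey does, because catalase can partly relieve inhibition by MGO alone. Such samples need matched MGO controls with and without the enzyme. Your gel is freshly mixed from pure sugars and oxidase, so it has no meaningful MGO to account for. Go ahead as follows.

1. Prepare a twofold series of the gel, starting with 1–32% w/v and extending it downward if necessary. Dilute the oxidase-free syrup identically, since it shows what sugar does alone.

2. Set up each dilution with and without catalase, along with plain broth and broth containing catalase. Confirm that your enzyme dose clears a peroxide spike in the diluted gel, because leftover peroxide would be mistaken for another kind of activity.

3. Inoculate replicate wells at about 1,000 cells/mL and record OD for 24 hours. Keep uninoculated wells as blanks. A shorter run could make a late culture look completely inhibited.

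4. Find the lowest concentration that prevents growth in each series. If growth is all-or-nothing, report these minimum inhibitory concentrations and credit the increase with catalase to peroxide.

5. Where growth is merely late, interpolate the time at which each well reaches 10% of the untreated maximum blank-corrected OD. Subtract the time for broth with the same catalase treatment to obtain the delay, D. List wells that never get there as over 24 hours, and leave them out of the arithmetic.

6. At each concentration with a clear delay, calculate the peroxide share as [D(gel) − D(gel + catalase)]/D(gel). Compare any remaining delay with that of the oxidase-free syrup.

Report the share with its replicate error, and support it by measuring peroxide production in the diluted gel. It needs no further adjustment.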